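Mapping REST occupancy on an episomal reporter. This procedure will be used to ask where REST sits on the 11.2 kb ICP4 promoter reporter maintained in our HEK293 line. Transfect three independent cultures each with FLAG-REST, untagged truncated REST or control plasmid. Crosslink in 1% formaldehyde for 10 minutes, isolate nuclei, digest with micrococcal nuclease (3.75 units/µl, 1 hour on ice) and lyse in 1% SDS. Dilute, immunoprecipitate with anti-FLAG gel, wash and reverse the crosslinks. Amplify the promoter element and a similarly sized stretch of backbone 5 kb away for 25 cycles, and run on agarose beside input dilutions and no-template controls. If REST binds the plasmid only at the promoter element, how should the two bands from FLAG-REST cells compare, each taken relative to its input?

Let's draw the plasmid as a circle, with REST at the promoter and our backbone amplicon almost opposite, 5 kb away in one direction and about 6 kb in the other. The antibody recovers everything still attached to REST, so we first ask whether those sites get separated. If the circle survived intact, both would come down equally, however specific the binding.

We have no sonication, and ice slows the nuclease. But we need only one double-strand cut in each arc, and each contains roughly 25 to 30 nucleosome linkers. A maintained episome is chromatinised, and an hour with this much enzyme, given its usual calcium buffer, should cut far more often than that. Ten minutes of formaldehyde is unlikely to prevent this, and the SDS then disperses fragments that are not covalently linked. Running some reversed input on a gel would confirm the fragment sizes. Uneven digestion of the two targets is largely accounted for by comparing each with its own input.

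We should also ask whether endpoint PCR could flatten the difference. Both reactions would have to approach plateau, which is possible with a multicopy template, but less likely for immunoprecipitated DNA at 25 cycles. Our input dilutions will show whether the bands lie in the responsive range.

So we expect the promoter band to be clearly stronger, relative to its input, than the backbone band. The backbone should be faint or absent, near the background from control cells. The untagged truncated REST and control plasmid samples should show no promoter enrichment, because neither carries FLAG.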